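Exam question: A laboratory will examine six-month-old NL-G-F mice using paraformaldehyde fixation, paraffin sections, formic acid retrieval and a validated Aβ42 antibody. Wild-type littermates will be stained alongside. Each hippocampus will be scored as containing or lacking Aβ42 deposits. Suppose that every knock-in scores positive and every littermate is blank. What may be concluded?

Model answer: Nonspecific fluorescence is the natural worry, but the blank littermates dispose of it. The design also exposes a possibly fragile structure to strong reagents before observation, which can change how it looks. In these mice, paraformaldehyde and formic acid can make plaques appear diffuse and smear Aβ38, perhaps through weak fixation. Studies of shape therefore call for Bouin's or Davidson's fluid.

To mislead, however, that change must affect what is scored. Here the score is simply the presence of Aβ42, whose staining varies little with fixative. The plaques may well be blurred in other respects, but blurring cannot put deposits into a hippocampus that had none.

The laboratory may conclude that these knock-in mice have hippocampal Aβ42 deposits by six months. It should run the paraformaldehyde and formic acid protocol as written and report the number of positive animals in each group.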